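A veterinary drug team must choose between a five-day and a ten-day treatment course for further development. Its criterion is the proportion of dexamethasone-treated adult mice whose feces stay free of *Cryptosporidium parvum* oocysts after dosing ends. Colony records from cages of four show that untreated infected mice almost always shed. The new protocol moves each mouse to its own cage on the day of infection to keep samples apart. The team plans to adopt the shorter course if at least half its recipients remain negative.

**1. Could a poor treatment meet the team's criterion?**

Yes. Mice housed alone can develop much weaker infections, and around two fifths may never shed detectably even without a drug. Those that do shed tend to have low counts, so a slight drug effect could pass for a cure. Records from grouped mice give the wrong baseline.

**2. How should the protocol change before it is used to choose a course?**

The mice should stay in fours from start to finish, with whole cages randomized to vehicle, the short course or the long course. Each marked mouse can be sampled repeatedly during ten-minute visits to a clean beaker. The team should multiply its usual sample size by 1 + 3ρ, where ρ is the correlation among cagemates, and account for cage in the analysis.

**3. What must be confirmed before negative feces are credited to treatment?**

Concurrent, identically housed controls must shed at the planned frequency and intensity through follow-up, and some negatives should be verified by quantitative PCR. The housing effect is unexplained and its size is not well established, so the team's own controls are the deciding evidence.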